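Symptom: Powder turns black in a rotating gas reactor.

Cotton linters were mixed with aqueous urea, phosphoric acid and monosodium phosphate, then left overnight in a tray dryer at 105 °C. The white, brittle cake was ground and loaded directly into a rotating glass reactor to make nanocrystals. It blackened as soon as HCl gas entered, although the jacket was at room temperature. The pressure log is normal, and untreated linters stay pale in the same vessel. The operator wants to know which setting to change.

The likely fault is too little time in the dryer. Water leaves first, while urea and its labile products take two to three days to decompose at 105 °C. An overnight cake probably retains over half its urea, however dry and white it looks. These residues appear to cause the blackening, although the mechanism and tolerable amount are unknown. Washing will not restore the black powder, so start again.

1. Combine anhydroglucose units, phosphoric acid, monosodium phosphate and urea in water at a molar ratio near 1:0.5:0.5:4.7. Record the total dry solids, excluding all water, including water of hydration.

2. Heat at 105 °C with ventilation, and allow about 72 hours. A hotter dryer saves time but degrades more cellulose.

3. Weigh periodically and plot net mass divided by initial dry solids. This is the step that decides the outcome. Expect a linear fall until roughly 36 hours and further loss until roughly 55 hours, depending on tray loading. Stop when the curve is nearly flat, a little above 1 − (urea mass / initial dry solids), or about one half. A slightly brown surface is acceptable. Heating indefinitely drives off ammonia, which acidifies and browns the cake.

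4. Blend the cake and let it absorb moisture from the air. About 6% is enough. Expose a small portion to HCl, and cure the rest longer if that portion blackens.

5. Hydrolyze for four hours at about 1.1 bar HCl in contained equipment suitable for the gas. Phosphate consumes acid, so allow for retention of 0.17–0.30 g HCl per gram of cellulose, against 0.07–0.08 g for plain cellulose. Any existing tint should deepen only slightly.

6. Flush out the gas, suspend the solid and neutralize to pH 6.5. If titration is planned, displace ammonium counterions with 1 M HCl. Wash to below 50 µS/cm and microfluidize.

7. Check any titration against elemental phosphorus analysis, because high charge blurs the endpoints.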